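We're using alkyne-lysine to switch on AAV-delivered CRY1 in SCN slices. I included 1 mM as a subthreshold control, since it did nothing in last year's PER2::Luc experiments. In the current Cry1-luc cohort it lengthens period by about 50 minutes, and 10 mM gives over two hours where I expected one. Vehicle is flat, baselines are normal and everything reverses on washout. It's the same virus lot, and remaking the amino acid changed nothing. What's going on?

My best bet is the change of mouse line. Cry1-luc SCN can respond more strongly to added CRY1, with up to roughly double the lengthening at high doses and a clear effect at a dose that looks inactive in PER2::Luc, even when baselines match. Your controls also point to real, reversible CRY1 induction. PER2::Luc is a knock-in that fuses luciferase to PER2's C-terminus, near its CRY-binding region, whereas Cry1-luc is a transcriptional reporter that leaves PER2 intact. The fusion could plausibly have blunted the response to extra CRY1, though that mechanism is a hypothesis, and strain background could also contribute.

There are three possibilities I'd separate, in this order:

- The lines differ in sensitivity. Confirm that their endogenous Cry1 and Cry2 genotypes match, then pilot both side by side with vehicle, 1 and 10 mM, aiming for five or six slices per group. If PER2::Luc reproduces last year's result, you need a separate calibration for each line.

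- This cohort makes more CRY1. Slice thickness, age and time since transduction can change expression even with one virus lot. If both lines now respond strongly, compare the construct's tag or fluorescence after induction, then match last year's timing or reduce the virus.

- The amino acid has an effect of its own. This is less likely, and a few untransduced Cry1-luc slices at 10 mM will settle it. If they lengthen, lower the dose and add an osmolarity-matched control.

If the difference follows the line at equal CRY1 expression, test the fusion directly using PER2::Luc homozygotes and wild-type littermates, read with the same fluorescent AAV clock reporter. Simply crossing the two lines would mix their luciferase signals.

For your next experiment, treat 1 mM as an active dose and titrate 0.03, 0.1, 0.3, 1 and 3 mM, comparing at least five cycles with each slice's own baseline. Your one-hour dose is probably a little above 1 mM. If you keep 10 mM, add about 25% more slices there and report exclusions, since Cry1-luc also damps more and some slices may lose a measurable period. Until you have a new subthreshold dose, use transduced slices with vehicle as the negative control, and avoid pooling the two cohorts.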